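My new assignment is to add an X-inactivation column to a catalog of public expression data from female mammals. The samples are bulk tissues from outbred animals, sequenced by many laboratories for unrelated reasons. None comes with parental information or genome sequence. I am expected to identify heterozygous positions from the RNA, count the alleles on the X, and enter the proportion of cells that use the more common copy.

Whoever uses this column will assume it describes cells, whereas I am measuring reads. That translation fails for the minority of public samples whose autosomes are unbalanced too. Nobody has established why they occur, and neither bias filtering nor a small error bar will identify them. Leaving them in would exaggerate both individual skew and the population's spread.

I really need three columns, then: the X and that species' two most similarly sized autosomes. One pipeline must fill them all, from variant calling onward, with no thresholds changed. After filtering, it should take the larger allele fraction x at each of at least ten SNPs and estimate μ (0.5 to 1) by maximum likelihood from Normal(x; μ, σ) + Normal(x; 1 − μ, σ). Escape and pseudoautosomal sites stay out.

Once I've confirmed an autosomal baseline of 0.50–0.60, I'll reject every row where either control is 0.60 or greater. The others get an approximate cell fraction, with a footnote that X-specific artifacts remain possible and that nearly total skew goes undetected without DNA.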